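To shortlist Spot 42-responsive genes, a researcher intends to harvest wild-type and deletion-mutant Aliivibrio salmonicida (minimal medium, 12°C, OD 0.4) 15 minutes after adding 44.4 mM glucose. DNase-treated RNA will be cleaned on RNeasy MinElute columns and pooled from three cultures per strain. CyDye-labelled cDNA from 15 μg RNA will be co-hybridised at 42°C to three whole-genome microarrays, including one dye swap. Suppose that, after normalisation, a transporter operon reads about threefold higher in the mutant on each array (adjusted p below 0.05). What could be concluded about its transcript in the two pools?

The detail that stands out is that the comparison passes through column clean-up and two-colour labelling, both of which can bias a signal. Standard RNeasy clean-up recovers RNAs below about 200 nucleotides poorly, and the two dyes can differ in incorporation and brightness.

To create this result, though, a bias would have to favour the mutant sample threefold at these particular genes. The size cut-off matters for small RNAs such as Spot 42 itself, but a transporter operon's mRNA is typically thousands of nucleotides long, and both pools receive the same treatment. A dye effect would reverse its apparent direction on the swapped array, whereas the mutant reads higher on all three. Co-hybridisation exposes both samples to the same spots, temperature and washes, and the operon's sequence is the same in both strains. None of these steps is a plausible source of the difference.

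The transcript is therefore more abundant in the mutant pool than in the wild-type pool, by roughly threefold as measured on the arrays. Because the arrays repeat measurements of the same two pools, the p value describes technical reproducibility and does not estimate variation among cultures, but that is sufficient for comparing these pools. The operon belongs on the shortlist as a candidate whose transcript level is lowered, directly or indirectly, by Spot 42 under these conditions.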